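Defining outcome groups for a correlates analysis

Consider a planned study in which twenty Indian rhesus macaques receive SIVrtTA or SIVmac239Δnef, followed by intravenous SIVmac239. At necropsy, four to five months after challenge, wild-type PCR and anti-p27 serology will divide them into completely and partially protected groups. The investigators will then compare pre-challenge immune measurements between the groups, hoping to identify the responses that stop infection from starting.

A correlate is only as meaningful as the grouping behind it. PCR and serology identify overt infection, but lymph node CD8+ T cells respond to Nef even among animals they class as completely protected. Neither vaccine supplies Nef, so some of these animals have probably controlled or cleared a challenge infection. An apparent correlate of preventing infection might thus be a correlate of containing it.

The essential provision is a set of vaccinated but unchallenged animals, matched for vaccine and time since vaccination. Nonspecific reactivity has not been eliminated as a cause of the traces, and it must be measured in the same tissues, which rules out pre-challenge blood as a substitute. Process these samples blind with those of the study animals and of naive and wild-type-infected controls.

For the first assay, culture viable mesenteric node cells for 14 hours with 5 µg/ml peptides from the Nef region unique to the challenge strain, as 15-mers overlapping by 11 residues. Stain for IFN-γ, TNF-α, IL-2 and IL-17. A CD8+ response counts when, for a given cytokine combination, the stimulated frequency minus the medium-only frequency exceeds 0.01%. Responses occur with and without wild-type viraemia, so they cannot divide complete from partial protection.

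For the second, stain spleen with a wild-type-specific Nef antibody such as KK77. SIVrtTA vaccinees without wild-type viraemia can stain, more diffusely than unvaccinated infected animals, though the observation is anecdotal and its frequency unknown. Their SIVmac239Δnef counterparts resemble uninfected animals.

Interpret each assay against the unchallenged vaccinees. Where they react similarly, leave the groups unchanged. Where signals occur only after challenge, report probable controlled or cleared infection and, as a first attempt, give stain-positive animals an intermediate category. Whether T cell responses alone merit that move remains open, so list those responses without regrouping the animals.

Fix the groups in this way before examining the immune measurements, and present associations based on PCR and serology alone as correlates of protection from overt infection.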